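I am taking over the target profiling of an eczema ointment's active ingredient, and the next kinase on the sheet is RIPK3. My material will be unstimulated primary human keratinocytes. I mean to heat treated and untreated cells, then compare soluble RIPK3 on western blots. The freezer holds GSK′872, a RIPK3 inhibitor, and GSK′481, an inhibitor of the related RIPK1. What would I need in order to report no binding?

I need proof that a binder would show. GSK′872 binds purified RIPK3 kinase domain, yet leaves RIPK3's blot melting curve detectably unchanged in neither direction in unstimulated U937 cells and mouse dermal fibroblasts: there is simply no visible shift. Keratinocytes remain an open question, but the same behavior would hide real binding from me.

So I'll give triplicate cultures vehicle, GSK′481 or GSK′872, both at 20 µM, for an hour. I'll heat for three minutes, starting at 45–53 °C and extending to capture both kinases' full curves, then quantify their soluble bands.

A reproducible RIPK3 shift lets me proceed, confirming negatives on purified protein. No shift in either kinase means fixing the assay. A RIPK1 shift alone means disregarding RIPK3 negatives and relying on purified protein.

That means melting 6.5 µg human kinase domain with SYPRO Orange in 25 µl, from 25 to 80 °C at 1 °C per minute. I'd titrate the ingredient threefold from 30 µM beside vehicle and 30 µM GSK′872, then confirm by kinase assay, establishing binding outside cells only. The control cultures go first.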